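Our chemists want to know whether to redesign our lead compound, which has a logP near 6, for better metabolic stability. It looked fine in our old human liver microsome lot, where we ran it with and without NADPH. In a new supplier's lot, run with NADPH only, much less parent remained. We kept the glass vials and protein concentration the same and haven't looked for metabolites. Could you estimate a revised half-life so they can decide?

Repeat the new lot with its own no-NADPH vials before anyone changes the molecule. At several early times, work out percent depletion from replicates as 100 × (parent without NADPH − parent with NADPH) / starting parent. Fit a half-life only if depletion stands clearly above background and scatter.

For such a hydrophobic lead, changing preparations could shift non-metabolic loss by tens of percentage points, even with vials and protein unchanged. The old lot's baseline could manufacture the whole apparent instability, so I won't give an interim half-life. Tell the chemists the percentage recovered and that metabolism in this lot remains undetermined.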